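An effect can be hidden by a baseline that already contains some of the same change.

A light-activated antibacterial coating, for example, is often compared with its bare support. Rough bare plastic can deplete suspended bacteria, probably by holding on to them, whereas the coated plastic does little until illuminated. Deducting that loss makes the coating seem feebler than it is.

In flies, a protein that stops neurons from signalling is compared with an inactivated form. This can itself shift branching slightly, possibly because inactivation is incomplete. When both shift it the same way, their difference understates the change.

Each comparison needs a further baseline to show what the control does.

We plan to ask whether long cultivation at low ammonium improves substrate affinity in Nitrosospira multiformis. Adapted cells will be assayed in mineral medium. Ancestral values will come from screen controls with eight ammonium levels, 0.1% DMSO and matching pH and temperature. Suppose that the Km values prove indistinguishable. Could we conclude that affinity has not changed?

The ancestor carries an extra ingredient, as the control flies do, and its influence is confined to one side, as with the bare plastic. If the solvent lowers Km, it mimics the adaptation we seek, and a real improvement could be missed.

That direction cannot be deduced, but 0.1% DMSO can lower apparent Km, together with Vmax, by about 10% to a third while leaving growth intact. The cause is unknown, and findings are inconsistent between laboratories. Withhold the conclusion and revive the ancestor. Assay about four cultures to saturation, each with and without DMSO, beside solvent-free adapted cells. Check the solvent's effect on each parameter separately, and judge adaptation only from the solvent-free curves.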